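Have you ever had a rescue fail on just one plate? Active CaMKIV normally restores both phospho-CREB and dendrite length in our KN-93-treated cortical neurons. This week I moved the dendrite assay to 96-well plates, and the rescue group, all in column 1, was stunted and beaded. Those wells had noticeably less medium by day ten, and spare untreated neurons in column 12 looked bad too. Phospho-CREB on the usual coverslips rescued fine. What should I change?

This looks like a classic edge effect from evaporation. Outer wells lose water fastest, and the rising osmolality leaves neurons stunted and beaded. Your untreated cells in column 12 suffered too, and the coverslips rescued normally, so there's little reason to doubt the construct. Because treatment and position were confounded, I'd repeat the whole plate with these changes:

- Use only the inner 60 wells, and fill the outer 36 with 200 to 300 µl of sterile water or PBS.
- Spread every condition across rows and columns, ideally with six wells each. Include vehicle, KN-93 with control vector, the rescue and CaMKIV alone, plus KN-92 if you have it.
- Culture in 150 to 200 µl, and gently replace a third to a half every three or four days with warm medium containing the appropriate drug. Never let the cells drain dry.
- Keep the incubator's water pan full and put the plate towards the back, in a loosely covered humidified box if the door opens often.

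To check evaporation before committing neurons, leave a medium-only plate in the same spot for several days and compare edge and centre volumes. If you still have medium from the failed plate and access to an osmometer, comparing columns 1, 6 and 12 is quicker. Replace any measured evaporative loss with sterile water, since topping up with medium leaves the excess salt behind.

On the repeat, inspect the wells at each feed. If untreated inner wells also bead, look at coating and plating density, matching your coverslips in cells per cm² (each well is about 0.32 cm²). If only transfected or transduced wells suffer, reduce the DNA, reagent or virus, which is easy to overdose when scaling down.

Run a few coverslips from the same prep alongside. They give you a positive control for the dendrite rescue and usable data even if the plate needs another round of tuning.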